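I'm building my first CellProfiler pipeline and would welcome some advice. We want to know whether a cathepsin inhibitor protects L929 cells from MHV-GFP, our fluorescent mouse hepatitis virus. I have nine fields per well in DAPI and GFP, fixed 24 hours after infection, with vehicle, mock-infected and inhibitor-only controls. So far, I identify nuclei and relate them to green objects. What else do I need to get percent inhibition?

Build a second branch that finds syncytia as clusters of nuclei without consulting the green channel. Around your fixation time, dying cells are rapidly losing GFP, and some fused cells remain attached after going dark. Your present pipeline would treat all their nuclei as uninfected, probably masking some protection.

1. Make sure nuclear segmentation retains oversized clumps.
2. Merge nuclei by distance with SplitOrMergeObjects, then filter by cluster area or nuclear count.
3. Mark bright and dark syncytia in several fields yourself. Adjust the cutoffs to catch them while detecting almost nothing in equally confluent mock wells. Check inhibitor-only wells for clumping.
4. Set the GFP threshold from mock wells.
5. Export nuclei, GFP area, syncytium number and syncytium area, each divided by the area imaged.
6. Apply 100 × (vehicle − treated) / (vehicle − mock) to each infection readout, with control means from the same plate.

Real protection should mean less GFP and less fusion with cell number maintained. Little GFP amid plentiful syncytia points instead to advanced infection or quenching.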